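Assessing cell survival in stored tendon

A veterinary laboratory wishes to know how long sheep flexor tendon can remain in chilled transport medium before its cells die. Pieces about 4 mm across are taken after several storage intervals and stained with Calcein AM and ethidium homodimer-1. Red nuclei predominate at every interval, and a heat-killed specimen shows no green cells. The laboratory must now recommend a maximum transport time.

The series contains no tendon known to be alive. This matters because tendon is densely collagenous, like the disc's outer annulus, where ethidium labels dead cells but Calcein AM can miss living ones, even in small pieces. Healthy annulus may appear only a few percent viable, against about 90% after collagenase treatment. Killed tissue cannot disclose this fault, as it has no living cells to miss.

Begin by staining freshly dissected tendon from every region under study. If it exceeds roughly 85% viability, digestion is unnecessary. Otherwise, incubate new pieces in Collagenase P, at 1 mg/mL in serum-free, high-glucose DMEM, for 1 hour at 37°C before adding the dyes. Score at least three fields away from cut edges as 100 × green/(green + red).

These conditions come from limited work on bovine discs and require validation in tendon. Fresh tissue should read high and killed tissue near zero. Red counts in killed tissue should also be similar with and without digestion, since losing dead cells inflates viability. Only then should the storage series be repeated.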